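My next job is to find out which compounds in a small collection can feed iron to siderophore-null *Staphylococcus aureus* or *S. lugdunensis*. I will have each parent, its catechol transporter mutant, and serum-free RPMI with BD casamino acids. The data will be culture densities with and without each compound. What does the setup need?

Both parents get iron through Sst in this medium even when I add nothing, while their mutants often fail. That background could bury a real benefit or pass for one, so I must suppress it first. For each species, I will titrate heat-inactivated horse serum with one lot of casamino acids until no-ligand cultures stay clear, excess iron supports both strains, and a known catechol supports just the parent. Then I will subtract each strain's untreated OD from its treated OD and pursue compounds that lift only the parent.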